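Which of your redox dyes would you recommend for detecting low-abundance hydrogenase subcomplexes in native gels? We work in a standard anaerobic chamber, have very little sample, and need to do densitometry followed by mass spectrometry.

We recommend benzyl viologen together with triphenyltetrazolium chloride (TTC). The viologen accepts electrons from hydrogenase, and TTC traps them as an insoluble red formazan that accumulates in weak bands and survives scanning in air. Start with 0.5 mM benzyl viologen and 1 mM TTC in anoxic 50 mM MOPS, pH 7.0.

For best sensitivity, develop the gel in a sealed vessel flushed with pure hydrogen outside the chamber, away from ignition sources. Hydrogen is the substrate and also helps reactivate oxidized NiFe enzymes, so the usual 2 to 5% in a chamber can leave some species undetected, possibly even major ones. Use narrow wells, preincubate under hydrogen for 30 to 60 minutes, and stain in the dark, overnight if necessary.

If bands remain faint, try nitro blue tetrazolium in place of TTC, which gives a darker product but more background. With NADH as donor, it also detects diaphorase subcomplexes that lack the hydrogen-activating site. Methyl viologen alone is a poor choice here because it is harder to reduce and fades in air.

For densitometry, establish the linear range with a dilution series and time course, using crude extract to spare your sample, and include a hydrogen-free control. Compare the same band between samples stained under the same gas, since subcomplexes differ in specific activity and may differ in how much hydrogen they need.

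The scanned bands can go on to mass spectrometry. Excise them promptly, avoid aldehyde fixatives, wash well before digestion, and submit a neighboring blank slice to help identify background proteins.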